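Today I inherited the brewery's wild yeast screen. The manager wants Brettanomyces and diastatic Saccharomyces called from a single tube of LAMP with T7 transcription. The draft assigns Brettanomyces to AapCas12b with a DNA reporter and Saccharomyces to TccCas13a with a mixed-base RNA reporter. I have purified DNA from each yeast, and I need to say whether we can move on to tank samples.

My concern is that AapCas12b, once active, can also cleave that RNA reporter, making one yeast look like two. Blanks never activate it, so they cannot reassure me. Since reports conflict, I will first give the full mix plenty of Brettanomyces DNA alone and compare its RNA channel with a blank. A flat trace lets the draft stand. If it climbs, I will reserve TccCas13a for an internal control and detect Saccharomyces with HheCas13a and poly(U), which AapCas12b leaves intact, once I have verified that HheCas13a signals adequately in one pot.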